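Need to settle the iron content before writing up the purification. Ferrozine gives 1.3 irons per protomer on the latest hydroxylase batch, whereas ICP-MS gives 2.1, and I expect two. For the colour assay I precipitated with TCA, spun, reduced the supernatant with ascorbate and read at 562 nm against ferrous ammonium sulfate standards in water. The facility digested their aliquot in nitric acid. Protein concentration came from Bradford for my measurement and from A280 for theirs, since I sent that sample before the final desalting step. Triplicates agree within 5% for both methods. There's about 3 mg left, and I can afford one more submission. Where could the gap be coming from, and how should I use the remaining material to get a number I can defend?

I'd suspect the protein measurements first. Your two ratios have different denominators, and Bradford and A280 can easily disagree by enough to explain a 1.6-fold gap. Close behind is the sample difference: the ICP aliquot wasn't desalted, so it may include free or loosely bound iron. Third, your ferrozine assay may read low because iron stays in the TCA pellet or because the supernatant is too acidic for full colour development. Tight triplicates exclude none of these, and 2.1 isn't more trustworthy for matching your expectation.

Before submitting anything, measure Bradford and A280 on the same desalted sample. Use the sequence-derived extinction coefficient for the whole protomer, and check for scattering at 320 to 340 nm. If Bradford reads about 1.6 times higher, you've largely explained the gap. Also check that both calculations used the same protomer mass.

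Next, repeat ferrozine with standards taken through the identical TCA treatment, adding ammonium acetate to bring everything to about pH 4 to 6 and reading once the colour is stable. Compare your usual extraction with one heated in acid at about 95 °C for ten minutes before spinning. More iron after heating means incomplete release, while poor recovery of an iron spike points to interference or loss.

Treat the remaining 3 mg as one desalted pool. I'd allow about 1.2 mg for ferrozine in microplate or microcuvette format, 1 mg for ICP-MS after confirming the facility's minimum, and 0.2 mg for protein measurements, keeping the rest in reserve. Send matched buffer as a blank, and ask for the raw iron concentration so you can divide both results by the same protein value. Amino acid analysis is the best anchor if affordable. Otherwise, use A280 in 6 M guanidine hydrochloride.

Report the desalted ICP-MS value with ferrozine as confirmation, stating the protein method. If both settle near 1.3, report that, since partial occupancy is common in purified diiron enzymes.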